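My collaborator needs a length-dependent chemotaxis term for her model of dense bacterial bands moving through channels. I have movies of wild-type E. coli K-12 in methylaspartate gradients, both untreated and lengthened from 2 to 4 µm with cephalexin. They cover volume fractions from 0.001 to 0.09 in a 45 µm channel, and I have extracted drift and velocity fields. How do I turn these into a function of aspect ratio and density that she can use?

Drift in a crowded suspension arises as cells steer up the gradient while their neighbors' flows turn them off course. Cells that stick together may drift differently again. Cephalexin elongation can sharply increase sticking through Antigen 43, so a direct fit could build adhesion into her shape term. Neither healthy dilute swimming nor normalization protects you, because sticking requires encounters.

Settle this first. Compare both preparations by microscopy or settling at 0.09, over your longest observation time. If both remain dispersed, keep your movies. If they clump and deleting flu stops it, collect new data in Δflu at both lengths. Show that the untreated mutant has its parent's collective motion and chemotaxis, and that the elongated mutant swims normally and stays separate. Any remaining clumps may involve another adhesin.

Then build the function:

1. Cover volume fractions of roughly 0.0005 to 0.1 at several channel heights. Verify the gradient with dye, and measure density in the imaged region, since cells migrate.
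2. Fourier transform the velocities and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with q the wavenumber and A the image area. The high-density peak q* gives vortex size π/q*. Subtract the dilute value from E(q*) to obtain the collective amplitude.
3. Measure swimming speed v₀ at every density, as it can double. In differential dynamic microscopy, use the low-q plateau for long cells, since higher q reads too slow.
4. Calculate drift/(motile fraction × v₀²). Divide by each length's dilute value, but give her those baselines too, because isolated long cells chemotax better.
5. Plot the normalized coefficient against amplitude. If the lengths share a curve, she can model the density dependence through flow strength.

Expect the coefficient to peak around 0.01 and then drop steeply. Longer dispersed cells may swirl less and keep more chemotaxis in deep channels, with little difference in shallow ones. Support for this is narrow, so check it in your height series and do not extrapolate to long filaments or surface swarms.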